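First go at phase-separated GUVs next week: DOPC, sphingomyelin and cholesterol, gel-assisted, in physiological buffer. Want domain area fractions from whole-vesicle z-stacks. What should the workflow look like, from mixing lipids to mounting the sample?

Grow them hot and cool them slowly, so the lipids incorporate evenly.

- Mix DOPC, sphingomyelin and cholesterol 2:2:1 at 1 mg/ml in chloroform, with 0.2 mol% disordered-phase dye.
- Spread 5 µl over a 22 mm circle of warm, dried PVA and vacuum-dry for an hour. Use less if your mixture gives clusters.
- Swell in prewarmed buffer with 50 mM sucrose, sealed, at 55 to 60°C for 45 minutes.
- Harvest warm by gently pipetting just above the film with a cut tip. Vesicles tend to grow crowded in saline, so tapping can release clusters. Cool over one to two hours.
- Dilute into osmotically matched glucose buffer in a sealed, casein-blocked chamber.

Movement ruins stacks, so scan quickly and, if needed, immobilize in 0.3 to 0.5% low-melting agarose. Hold the temperature constant and minimize illumination, since photo-oxidation changes domains. Measure areas on a fitted sphere, because projections distort them, using about 30 vesicles per preparation.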